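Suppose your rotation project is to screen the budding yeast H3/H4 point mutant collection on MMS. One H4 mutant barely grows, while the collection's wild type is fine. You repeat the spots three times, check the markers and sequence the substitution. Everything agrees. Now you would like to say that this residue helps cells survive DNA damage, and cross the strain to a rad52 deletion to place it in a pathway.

Before you do either, ask what those three repeats had in common. They all came from one tube. If that stock has picked up another mutation or doubled its genome, each repeat faithfully included the change. And a diploidized stock won't announce itself, because it keeps its markers and still mates. Your cross would make a triploid, spores would die in droves, and you might report synthetic lethality with rad52.

So begin with DNA content. Run flow cytometry with a known haploid and a known diploid alongside. If you have no cytometer, dissect a trial cross to wild type next to a control cross. Heavy spore death across all genotypes points to ploidy and tells you to rebuild.

Now comes the part that matters most. Even if the stock is haploid, make the mutation again. A dramatic sensitivity can disappear on rebuilding, and a healthy mutant can turn out sick.

For a fast look, put the mutant plasmid into a haploid deleted for both H3-H4 loci, and remove the wild-type plasmid keeping it alive. Don't give up over a negative, since extra plasmid copies can change the outcome.

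For a firm answer, integrate. Take a haploid with one H3-H4 locus intact and the other replaced by a marker different from your cassette's. Transform, select the new marker, screen for loss of the old, and verify by flanking PCR and sequencing. Then cross in the second locus deletion and rad52. Make your wild type the same way. Check ploidy, freeze promptly, and spot several independent isolates with and without MMS.

When sensitivity returns and segregates with the allele, you may blame the substitution. Until then, say that the library strain is sensitive. Your hit may well hold up. The evidence for this trouble comes from few mutants, and a mismatch alone won't tell you whether dosage, background or an acquired change caused it.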